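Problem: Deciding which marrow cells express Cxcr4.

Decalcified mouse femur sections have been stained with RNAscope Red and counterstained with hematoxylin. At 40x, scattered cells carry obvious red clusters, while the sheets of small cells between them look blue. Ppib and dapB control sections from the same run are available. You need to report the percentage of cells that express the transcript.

Image the same slides through a TRITC/Cy3 filter before calling any cell negative. Dark, crowded nuclei hide red dots in cells with little cytoplasm, while strong expressers remain obvious. A brightfield count will therefore probably be too low. The red precipitate fluoresces, so you do not need to restain.

1. Photograph each field in brightfield to record morphology and strong expressers.
2. Capture the same field in TRITC/Cy3. A widefield microscope with a mercury lamp is enough, though confocal imaging may help with overlapping cells. Expose for weak dots, and add a shorter exposure if clusters saturate.
3. Image dapB at identical settings. Bone and red cells autofluoresce, so distrust diffuse signal and anything that also appears in the green channel.
4. Overlay the images. Draw cell outlines in brightfield and count dots in fluorescence, leaving dots on shared borders unassigned.
5. Set intensity, size and dots-per-cell thresholds from dapB, for example so that fewer than 1% of its cells pass. Record "not detected" only when a cell falls below threshold in fluorescence and Ppib confirms preserved RNA.
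6. Score the same cells both ways. For each cell class, calculate missed fraction = cells positive only in fluorescence / all cells positive in fluorescence. Shift the thresholds modestly to check that your conclusion holds.
7. Present paired images with controls. Report percent positive separately from signal strength, which is only a rough guide to abundance after enzymatic amplification.

The evidence for masking is qualitative and limited to one transcript, so use step 6 to find out how much it affects Cxcr4. The overlay and threshold rules are sensible precautions that have not been validated. You will still need markers to name most lineages, and this remedy will not work with a nonfluorescent chromogen such as DAB.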